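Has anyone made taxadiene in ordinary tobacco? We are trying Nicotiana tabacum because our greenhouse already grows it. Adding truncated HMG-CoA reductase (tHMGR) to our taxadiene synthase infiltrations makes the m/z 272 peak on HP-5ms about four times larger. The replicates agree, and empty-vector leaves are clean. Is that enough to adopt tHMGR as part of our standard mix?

First infiltrate tHMGR without the synthase. In the related N. benthamiana, HMGR and especially tHMGR raise a native compound that elutes about 0.1 minute before taxadiene on HP-5ms and shares m/z 272, 257, 122 and 107. It can mimic a large gain when taxadiene has not increased. Your replicates would all repeat that error, and empty vector would not trigger it. I cannot say whether N. tabacum behaves alike, but this control will tell you.

Run it alongside empty vector, synthase alone and the combination, scanning m/z 30–300. Look for the other compound's extra ions, 218, 203, 175 and 147, particularly at the front of the peak. Compare the spectra with a taxadiene reference.

If both compounds appear, change the oven program or column until pooled tHMGR-only and synthase-only extracts separate. Adopt tHMGR only if the resolved taxadiene peak grows, has the correct full spectrum and requires the synthase. If they stay merged, the effect is undetermined. Subtraction is unsafe because the synthase might alter the background compound's level.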